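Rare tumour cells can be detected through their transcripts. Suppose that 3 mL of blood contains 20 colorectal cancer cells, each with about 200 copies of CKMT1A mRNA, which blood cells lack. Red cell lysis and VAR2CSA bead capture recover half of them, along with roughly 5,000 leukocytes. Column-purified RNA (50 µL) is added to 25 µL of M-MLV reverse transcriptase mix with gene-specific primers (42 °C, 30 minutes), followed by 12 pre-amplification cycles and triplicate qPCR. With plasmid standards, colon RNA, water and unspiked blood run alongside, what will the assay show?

Let's start by counting molecules. We recover ten tumour cells with 200 copies each, giving 2,000 transcripts. If we allow roughly half to survive the column and a third of those to become cDNA, we have about 300 templates. Twelve cycles multiply that by up to 4,096, to around a million. Even if only 1% enters each qPCR well, we load roughly 10,000 copies, far above the level where sampling causes dropouts.

Could leukocyte RNA suppress reverse transcription? At roughly 1 to 2 pg per cell, 5,000 leukocytes contribute 5 to 10 ng. M-MLV reactions routinely handle a microgram, so we are about a hundredfold below an ordinary load, and gene-specific primers further limit competition. To lose the signal we would need to suppress cDNA synthesis by around a hundredfold, which this background cannot plausibly do. Lysis, bead washing and the column should also remove nearly all the haem.

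We should also consider leukocyte DNA, since cells that do not express CKMT1A still carry the gene. Carryover could produce background if the assay amplified genomic sequence. However, the column removes much of that DNA, and a normal exon-junction assay discriminates against the remainder. Our unspiked blood tests this directly, so we have no particular reason to expect a misleading positive.

We therefore expect clear CKMT1A detection in all three wells from the spiked blood, at a Ct roughly in the mid-twenties, depending on dilution. Colon RNA should be positive, the plasmids should give a linear standard curve, and water and unspiked blood should be negative or show only a much later trace. Because plasmids bypass extraction and reverse transcription, the reported copy number will probably fall below the 2,000 transcripts captured, but the assay should readily detect the 20 cells.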